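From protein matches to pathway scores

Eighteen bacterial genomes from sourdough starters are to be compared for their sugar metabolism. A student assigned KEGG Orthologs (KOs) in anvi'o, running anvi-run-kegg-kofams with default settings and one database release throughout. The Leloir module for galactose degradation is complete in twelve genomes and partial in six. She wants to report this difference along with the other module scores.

What a module score means follows from how its inputs arise. Each protein is compared with KOfam profiles, and each match receives a bit score S. A profile normally carries a threshold T, and the standard rule accepts the match when S ≥ T. For a simple module with n steps, of which k have accepted KOs, completeness is k/n.

A false call that fills an empty step therefore adds 1/n. Profiles built from very few sequences have no T, and a program that accepts every match to them, as MicrobeAnnotator v2.05 does, inflates k. It follows that such calls must be removed or rescored before counting.

These lists, however, came from anvi'o at its defaults, which skips profiles without T. No such calls entered k, so there is nothing to remove. Anvi'o has also already recovered near misses for proteins whose qualifying hits all named one KO.

The student can use the scores as they stand. She should report twelve complete and six partial modules as genomic predictions, stating the software version and database release.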